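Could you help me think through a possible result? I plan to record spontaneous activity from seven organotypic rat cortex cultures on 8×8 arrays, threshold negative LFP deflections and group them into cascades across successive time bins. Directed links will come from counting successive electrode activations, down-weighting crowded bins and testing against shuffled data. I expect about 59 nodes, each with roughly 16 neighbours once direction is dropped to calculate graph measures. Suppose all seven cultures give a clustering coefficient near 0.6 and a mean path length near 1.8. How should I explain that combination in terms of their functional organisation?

Both numbers need a baseline. With 59 nodes and 16 neighbours each, about 28% of possible links are present. A random graph of that density has clustering near 0.28 and a mean path length near 1.7. The supposed networks are therefore about twice as clustered as chance, with almost equally short paths.

If the interpretation later proved wrong despite clean shuffle tests, the likely culprit would be the step from links to topology, because shuffling tests individual links and says nothing about the triangles they form. One possibility is saturation, since neighbours in a small, dense graph often connect by chance. However, reaching 0.6 that way would take about 35 neighbours per node, more than double the expected number. Very uneven degrees could raise the baseline, so degree-preserving rewiring is the appropriate comparison, but closing the whole gap would require pronounced hubs.

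Another possibility is that shared input or overlapping field potentials create false triangles. These could survive shuffling and add some clustering. However, instantaneous signal spread falls mostly within a single bin, whereas links are counted across successive bins, and down-weighting crowded bins suppresses the most ambiguous assignments. Purely local spread would also give a lattice-like graph with paths of roughly 2.2 or more. A value of 1.8 requires over 90% of pairs to lie within two steps, so local spread alone is a poor explanation.

The combination is best explained as small-world functional organisation: sites form overlapping groups that tend to activate one another, while longer-range links let activity reach almost any site in one or two steps. The small-world index is roughly 2 against a simple random graph. Clustering is the more informative result, since short paths are expected at this density. The description applies to undirected propagation between electrode sites and does not establish synaptic wiring.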